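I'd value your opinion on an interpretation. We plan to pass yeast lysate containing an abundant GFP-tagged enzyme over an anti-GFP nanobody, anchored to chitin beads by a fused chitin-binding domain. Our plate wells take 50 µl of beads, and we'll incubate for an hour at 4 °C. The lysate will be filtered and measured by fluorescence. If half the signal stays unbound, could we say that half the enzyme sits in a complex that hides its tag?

Cell debris might ordinarily carry stray signal into the unbound fraction, but your filtration deals with that. My concern is that plentiful target meets a tiny bed, on which every binder needs a second protein domain to hold it down. Such domains probably take up surface, so a support can be completely coated and still offer few sites. Good orientation may not make up the shortfall.

If the chitin-binding domain does this, your beads will fill and leave accessible enzyme in solution. You would overestimate the hidden fraction, or propose a complex that doesn't exist. I can only suspect this for chitin, so offer the unbound material to fresh beads. Overflow should bind, whereas a stably hidden tag should escape again.

For streptavidin, anchoring on dextran can give about half the capacity of plain amine coupling, even though each anchored molecule captures more. Since your wells limit the volume, compare your beads with amine-coupled nanobody on agarose by ligand density times targets per ligand. Count ligand in nmol per ml, including the anchor in its molecular mass. Overload each resin with free GFP under your own incubation conditions, and subtract what remains in the supernatant and washes. Take whichever holds more, and apply lysate at no more than 80% of that capacity.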